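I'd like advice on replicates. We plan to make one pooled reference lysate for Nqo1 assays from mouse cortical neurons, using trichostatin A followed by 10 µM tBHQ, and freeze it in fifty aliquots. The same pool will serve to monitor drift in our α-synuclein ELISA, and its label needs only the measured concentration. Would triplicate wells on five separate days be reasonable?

Your inducer has effects of its own on the cells, which can mislead whenever an outcome is attributed solely to the pathway induced. In these neurons tBHQ can raise Nrf2 targets yet leave α-synuclein undiminished, perhaps because it adds oxidative stress. Someone testing Nrf2's benefit should compare Jun at matched activation, which points to nanomolar CDDO-TFEA.

That stress may well occur in your cultures, but you are only asking how much protein is in the tube. The measurement is valid however the protein came to be there. Keep the recipe, thaw a fresh aliquot on each of the five days, run your triplicates, and record the mean and between-day variation.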